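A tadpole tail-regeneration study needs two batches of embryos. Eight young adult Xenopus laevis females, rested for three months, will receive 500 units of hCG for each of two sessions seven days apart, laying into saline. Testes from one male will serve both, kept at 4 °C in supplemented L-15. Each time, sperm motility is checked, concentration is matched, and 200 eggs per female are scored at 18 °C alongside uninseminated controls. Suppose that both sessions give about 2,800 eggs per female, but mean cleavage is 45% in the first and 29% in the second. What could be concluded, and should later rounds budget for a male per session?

Cold storage keeps testes usable, but a week in L-15 could reduce fertilising ability in ways that motility misses. Matching concentration and checking movement make gross sperm failure unlikely without excluding that subtler decline. Using one male removes differences between sires, the fixed temperature removes a difference in scoring conditions, and uninseminated controls account for activation mistaken for cleavage. Saline preserves eggs for a time, although prolonged holding lowers fertility, so it would explain the drop only if holding differed between sessions.

The hCG does more than deliver eggs on the day. It matures and ovulates the most responsive, fully grown oocytes, and replacing these takes weeks to months. The three-month rest applies only to the first session. Seven days later, the same females supply oocytes that were left behind and have already experienced one hormonal surge. These may be less competent, and an unchanged count of 2,800 says nothing about their quality. Uninseminated controls cannot show whether an egg could have been fertilised.

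Sperm age and female recovery thus change together. If the sixteen-point fall is consistent across the eight females, which are the proper replicates, it shows that the second session performed worse. It cannot be assigned to testis storage, to repeat ovulation or to any particular mixture of the two. A fresh male might restore all of the loss or none. The modest 45% at the outset also suggests a limitation present before either factor applied.

The practical stakes are smaller than the percentages suggest. Eight females give about 22,400 eggs per session, so inseminating them all would yield roughly 10,000 and 6,500 cleaving embryos. Even with substantial later losses, either should exceed the needs of an ordinary tail-regeneration study. Killing another male to raise that number, or to find the cause, would buy little.

Later rounds should keep one male for both sessions, and the decline should be recorded as a session difference of undetermined cause.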